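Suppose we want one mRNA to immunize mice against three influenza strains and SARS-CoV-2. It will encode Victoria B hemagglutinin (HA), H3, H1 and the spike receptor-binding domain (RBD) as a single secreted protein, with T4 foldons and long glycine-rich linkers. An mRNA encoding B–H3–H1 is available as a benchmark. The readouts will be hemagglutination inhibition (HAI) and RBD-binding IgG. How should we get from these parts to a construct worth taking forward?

An HAI titer is the reciprocal of the highest serum dilution that stops a test virus from agglutinating red cells. It mainly reflects antibodies against that strain's HA head, raised by the protein the mouse actually made. Encoding equal copies of three HAs therefore doesn't ensure three good responses.

Rearranging a fusion changes its free ends, junctions and neighbors. One might expect foldons and long linkers to make those changes harmless, but an RBD ahead of B–H3–H1 lowers B and H3 titers while sparing H1. Whether folding, masking or assembly is responsible remains open. The penalty is known for one Victoria strain and may differ with others. The procedure follows from the effect itself.

1. Since B HA can suffer behind another antigen, put it immediately after the signal peptide. This costs almost nothing at the design stage.
2. Since the RBD must then go elsewhere, append it to give B–H3–H1–RBD. Where the penalty is known, this avoids both losses, and RBD-binding IgG appears similar.
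3. Since the aim is to preserve the influenza response, compare 12 µg of this mRNA with 6 µg of the benchmark. Deliver both in lipid nanoparticles on days 0 and 21.
4. Since a loss can reach past the junction yet spare another HA, measure day 35 HAI for all three strains. Measure RBD-binding IgG too, without reading it as proof of protection.
5. Since titers come from twofold dilutions, work in log2 units. For each strain, subtract the benchmark group's mean from the candidate's to get d. The titer ratio is 2^d, and its lower confidence limit should exceed a minimum chosen beforehand.

Any alternative order must first match the B-first version in secretion, assembly and conformation-sensitive antibody binding. It must then pass the same mouse comparison against that version, because cell results may not predict titers.

Build B–H3–H1–RBD, and advance it once every component passes.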